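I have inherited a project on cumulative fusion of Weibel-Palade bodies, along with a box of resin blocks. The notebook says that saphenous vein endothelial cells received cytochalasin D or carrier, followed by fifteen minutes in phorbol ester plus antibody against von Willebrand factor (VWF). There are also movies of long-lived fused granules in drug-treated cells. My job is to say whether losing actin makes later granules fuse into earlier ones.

My first thought is that longer-lived granules make easier targets. But actin disruption alone can hold them open for minutes while adjacent sites stay separate, so the movies cannot settle this.

What worries me is that the cells secreted into antibody. It traps VWF, and together with actin disruption it can raise cumulative fusion severalfold, probably by stalling clathrin-mediated retrieval. The carrier blocks could look perfectly normal and hide that dependence.

I need fresh cultures with drug or carrier, each stimulated with or without antibody. I will fix them, skip permeabilisation, and label exposed VWF with antibody and 10 nm gold. From serial sections I will calculate the share of fused granules clearly contacting another, accepting that contact only suggests fusion.

I will report drug minus carrier from the antibody-free pair. Subtracting that from the other pair's difference gives me the interaction. If only the antibody pair differs, I will blame obstructed release. The limited evidence concerns cytochalasin E, so if my drug works without antibody, I will check whether it impairs release or retrieval itself.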